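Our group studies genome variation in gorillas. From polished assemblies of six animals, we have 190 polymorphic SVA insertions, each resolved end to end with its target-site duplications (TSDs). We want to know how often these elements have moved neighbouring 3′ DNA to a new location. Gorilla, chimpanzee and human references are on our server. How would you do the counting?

Avoid filtering by minimum length or unique alignment. Human SVA transductions can be only 9 bp, often consisting of the parent's TSD, and longer ones can also match sibling insertions. Gorilla elements copy themselves the same way, although you should check the size range in your own animals.

Extract whatever lies between the consensus end and the downstream TSD, ignoring poly(A) with scattered substitutions. Keep repeats.

Where the remainder is tiny, compare the full insertion with related gorilla SVAs and their flanks. Accept bases that match directly beyond a candidate's tail, starting at its TSD, and leave the others unresolved. With N candidates and k bases, expect roughly N/4^k accidental matches, and more for A-rich sequence. Calibrate this against unrelated gorilla SVA flanks.

Where the remainder maps to several loci, eliminate those with a trailing poly(A) or lying with an SVA inside one TSD pair. The original locus will usually also exist in your other ape references. Check that insertions sharing a segment lead to one origin, then give totals including and excluding the tiny events.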